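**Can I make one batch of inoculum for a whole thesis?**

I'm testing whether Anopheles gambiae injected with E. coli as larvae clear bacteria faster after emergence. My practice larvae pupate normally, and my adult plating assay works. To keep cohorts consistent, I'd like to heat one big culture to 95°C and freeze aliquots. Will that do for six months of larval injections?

**Best answer:** Grow it fresh and inject it alive (69 nL, about 34,000 colony-forming units, checked by plating). Expect heated cells to behave like a sterile jab, while live ones should leave adults with well under half the usual load. Undegradable beads also protect, which hints, without proving it, that the trigger must stay present across metamorphosis. Check this by running bead, heated-cell, LB-only and uninjected groups beside the live one. To count only challenge bacteria, use tetracycline-sensitive cells in larvae, resistant cells in adults, and tetracycline agar.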